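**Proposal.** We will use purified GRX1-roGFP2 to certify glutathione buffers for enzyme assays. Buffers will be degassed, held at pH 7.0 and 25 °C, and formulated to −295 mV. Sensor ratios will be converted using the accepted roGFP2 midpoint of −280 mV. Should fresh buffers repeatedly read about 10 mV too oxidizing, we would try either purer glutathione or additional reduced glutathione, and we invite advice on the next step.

**Review.** Both fallbacks trust a reference value that was established on something other than the material in use. Such values pull predictions toward their source, and the mismatch then gets blamed on the experiment. In mouse anxiety testing, expecting ordinary marble burying from mothers with pups can make a drug look useless, when the animals simply bury almost nothing to begin with.

Here the source is free roGFP2, and the material is a fusion. If its midpoint is lower, correct buffers will appear oxidized. Topping them up would leave every enzyme assay more reducing than its label.

The authors may reason that a catalyst cannot shift a midpoint, but joining glutaredoxin to the N-terminus can alter roGFP itself. Admittedly thin evidence places GRX1-roGFP2 near −290 mV, against −278 mV for the free protein, enough to explain the anticipated discrepancy. I recommend first titrating both proteins side by side for 2–3 hours in degassed pH 7.0 DTT buffers, taking −323 mV as DTT's standard potential. Recalculate with the fusion's fitted midpoint, and change the glutathione only if a discrepancy persists.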